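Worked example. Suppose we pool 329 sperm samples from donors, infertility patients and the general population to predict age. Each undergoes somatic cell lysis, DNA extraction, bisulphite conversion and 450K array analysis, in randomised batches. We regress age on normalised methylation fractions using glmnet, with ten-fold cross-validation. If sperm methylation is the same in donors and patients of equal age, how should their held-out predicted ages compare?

The main way your groups could diverge is through somatic DNA, since patients may have fewer sperm per leukocyte. As a rough illustration, one million diploid leukocytes among 100 million haploid sperm contribute 2% of the DNA, whereas among ten million sperm they contribute 17%. Detergent lysis, however, readily disrupts somatic cells while sparing compact sperm heads, and these cell numbers should not exhaust it. Assuming roughly 99% removal with washing, those shares fall to 0.02% and 0.2%.

Compare that with ageing, which moves informative sites by roughly a few tenths of a percentage point per year. Even where somatic and sperm methylation differ completely, the residue would amount to about a year, and across many sites with mixed effects it should be less. A gap of several years would need much poorer removal across many patients. A sperm-unmethylated locus such as DLK1 would flag occasional failures.

Glmnet also shrinks predictions towards the pooled mean age, but does so equally for men of the same age, whichever group they belong to.

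Donors and patients of equal age should therefore receive essentially the same held-out predicted ages on average, with individual scatter of roughly a few years. Compare them at matched ages, since donors are often younger.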